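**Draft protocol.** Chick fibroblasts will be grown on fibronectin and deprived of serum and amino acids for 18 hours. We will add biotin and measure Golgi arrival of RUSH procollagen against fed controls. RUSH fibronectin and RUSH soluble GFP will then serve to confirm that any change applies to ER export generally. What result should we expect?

**Comments.** The confirmation is built like the original test, so it will reproduce any built-in error. Networks trained on synthetic dye mixtures similarly pass synthetic validation yet can fail on real mixtures, probably by trusting spectral details that don't carry over.

All your cargoes need unhooking. If deprivation slows it, expect three delays even with normal export.

That is unproven in fibroblasts, but long-starved human epithelial cells can show a RUSH delay while other assays look normal. RUSH agreement cannot establish a general defect, so revise as follows.

1. Add an aggregating FKBP cargo, released with 50 µM SLF ligand.
2. Follow endogenously tagged ERGIC-53, which needs no release.
3. Compare fed, 2-hour and 18-hour cultures.
4. Claim general slowing only where all three methods agree.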